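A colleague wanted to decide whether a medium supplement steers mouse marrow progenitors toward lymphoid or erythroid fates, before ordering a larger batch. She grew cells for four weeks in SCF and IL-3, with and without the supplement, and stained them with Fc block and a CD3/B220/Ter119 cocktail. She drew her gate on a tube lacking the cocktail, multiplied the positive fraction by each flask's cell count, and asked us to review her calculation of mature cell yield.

The yields cannot yet support a purchase, because the positive gate may be counting mast cells. These usually dominate by four weeks and stain dimly through nonspecific antibody binding, which her fluorescence-minus-one control cannot display. A supplement that merely favored mast cells would appear to promote lymphoid or erythroid output.

She should restain both cultures, adding FcεRIα in its own channel. Each needs a control carrying the whole panel, with the lineage antibodies replaced by isotype controls matched for fluorochrome and concentration. All tubes should receive heparin with the Fc block, at the lowest dose that brings isotype background near the fluorescence-minus-one level without weakening fresh marrow positives. She should then place each gate above that culture's dim isotype population and recalculate yield as the viable cell count times the corrected positive fraction.

Support for this approach is qualitative, so she should also keep a heparin-free isotype tube and check that the dim events are mostly FcεRIα-positive and recede with heparin. Real positives in fresh marrow must still pass the new gate.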